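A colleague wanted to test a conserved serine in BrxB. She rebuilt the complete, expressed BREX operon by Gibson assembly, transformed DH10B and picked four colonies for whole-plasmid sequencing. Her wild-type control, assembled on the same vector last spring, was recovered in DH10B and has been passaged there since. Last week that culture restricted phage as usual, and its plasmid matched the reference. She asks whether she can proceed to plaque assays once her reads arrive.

Her wild-type operon is already intact and active in DH10B, on the same vector. A cloning strain becomes a poor first host when it cannot tolerate a complete defence system, so that defective copies are favoured. Her control shows that DH10B maintains this one, and there is no reason to change strains. She should go ahead with a clone whose only change is the intended substitution, assaying it beside wild type, empty vector and a brxB deletion in at least three biological replicates.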